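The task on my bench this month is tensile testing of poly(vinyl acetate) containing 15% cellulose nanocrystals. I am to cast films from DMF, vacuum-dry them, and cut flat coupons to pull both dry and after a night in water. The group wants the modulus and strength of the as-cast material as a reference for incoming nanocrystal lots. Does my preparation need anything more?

Tensile data come from stretching a strip of known width and thickness while recording the force, so they reflect everything done to that strip beforehand. My preparation has to match the state I'm supposed to describe.

This composite does need an extra step when it is made into sealed channels. Cast channels 100 µm wide give up half or more of their depth on soaking and thermal bonding, which is why those films get an hour in the press at 90 °C while still on the mold.

My coupons are flat. Some will be soaked, but they have no channel to lose and no cover to be bonded. The request is also for as-cast properties, and pressing makes the dry film stiffer and stronger. Adding it would change the very numbers I'm meant to supply.

I'll dry every film on the same schedule, measure each coupon's cross-section, and run the dry and wet tests on unpressed material.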